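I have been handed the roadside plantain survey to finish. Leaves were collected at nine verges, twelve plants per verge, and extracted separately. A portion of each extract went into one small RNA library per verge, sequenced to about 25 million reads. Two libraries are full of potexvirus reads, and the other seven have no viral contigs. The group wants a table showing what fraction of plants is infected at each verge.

My first thought is that a twelfth of the strong signal would still be obvious, so seven verges must be clean. But that assumes infected plants yield similar amounts of viral small RNA. Yield depends on virus abundance and host silencing, and can differ by orders of magnitude within a species. All twelve plants could be infected behind a blank library.

The counts must therefore come from the leftover extracts. I will list candidates from all our contigs and earlier local surveys, map every library against them, and check primers against our assemblies. Then I will run RT-PCR for each candidate on all nine pools, especially the seven blanks. I need positive and negative controls, sequenced products to exclude host bands, and fresh extractions for surprising positives.

Wherever a pool amplifies, I will test its twelve plants separately and report positives divided by plants tested, with a binomial interval.

Until then, two rows say "at least one infected" and seven say "not detected by small RNA sequencing; number infected undetermined." None gets a zero or an interval.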